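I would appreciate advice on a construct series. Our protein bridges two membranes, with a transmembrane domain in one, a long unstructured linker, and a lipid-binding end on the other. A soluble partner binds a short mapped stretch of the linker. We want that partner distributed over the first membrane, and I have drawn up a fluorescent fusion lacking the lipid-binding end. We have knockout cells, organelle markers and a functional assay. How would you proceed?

The usual move is to delete one anchor and expect even spreading, but a freed linker can spoil the protein. Yeast Ist2 lacking its plasma-membrane-binding end can mislocalize and appear aggregated, even under its native promoter. Another plasma membrane anchor rescues it, which suggests that its linker needs two attachments. A truncation phenotype may therefore reflect loss of working protein.

Make your main candidate a graft of the short binding stretch onto a well-behaved resident of the target membrane. This approach is untested, so build several versions, leaving a few dozen residues between membrane and binding site. Retain your deletion for comparison. Add an anchor swap if you want to test the native anchor's role, remembering that it restores tethering.

Image each in knockout cells beside the full-length protein and a marker, since an endogenous copy could hide defects. Reports are mixed and your tether may tolerate a free linker, which this imaging will establish. If puncta or weak signal recur, redesign. Finally, verify recruitment using a binding-site mutant, and test function independently.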